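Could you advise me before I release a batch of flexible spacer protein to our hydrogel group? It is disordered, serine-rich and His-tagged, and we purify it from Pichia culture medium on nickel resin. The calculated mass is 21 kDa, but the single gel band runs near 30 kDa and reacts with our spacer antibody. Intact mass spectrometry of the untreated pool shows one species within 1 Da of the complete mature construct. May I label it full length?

Yes, you may. The time to hesitate is when nickel binding, antibody reactivity and a high band are the only evidence for a disordered protein secreted by yeast. Host proteases can remove much of such a chain, while O-mannosylation makes the remainder look larger than the original. Even a fragment that has lost its tag may copurify, probably by way of its own clustered histidines.

Your intact mass answers that concern. A missing end would subtract the mass of the lost residues, and each mannose would add 162 Da, usually producing a ladder of peaks. You have one species at the predicted mass and one gel band, which is evidence that both ends are present and that the chain carries no sugar. The slow migration is ordinary for disordered proteins, which often bind SDS poorly.

Proceed with your normal release. Exchange the buffer, measure the concentration, and file the spectrum with the gel. Label the batch as full length, 21 kDa, migrating near 30 kDa. It needs no mannosidase digestion or new constructs.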